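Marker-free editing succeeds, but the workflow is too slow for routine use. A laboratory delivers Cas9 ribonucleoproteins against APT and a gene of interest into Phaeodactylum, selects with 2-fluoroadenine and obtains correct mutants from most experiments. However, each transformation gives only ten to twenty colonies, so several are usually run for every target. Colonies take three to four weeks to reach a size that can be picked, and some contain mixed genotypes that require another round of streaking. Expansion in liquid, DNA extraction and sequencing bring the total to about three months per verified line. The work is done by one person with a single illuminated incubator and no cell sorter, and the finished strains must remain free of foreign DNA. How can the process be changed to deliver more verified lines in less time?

The largest gain will come from running targets in overlapping batches and genotyping before expansion. Diatom growth limits how far one experiment can be shortened, but eight to ten weeks per line is a reasonable aim, with several lines finishing together.

1. Start three or four targets every two weeks, using one cell preparation and a shared APT guide. Keep clones in multiwell plates to save incubator space.
2. If the 10 µM 2-FA plates lack adenine, add 5 µg/mL. More knockouts form colonies while selection holds, so each target may need fewer transformations. The size of the gain is uncertain, so split one transformation between plates with and without it, with a guide-free control on both.
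3. Pick colonies under a dissecting microscope as soon as they are visible, often a week earlier. Put each into 100 to 200 µL of medium in a 96-well plate.
4. After a few days, run PCR on a heated lysate of a small aliquot. This removes flask expansion and DNA extraction, probably saving two weeks or more.
5. Use two guides about 100 to 300 bp apart, so deletions show on a gel. Sequence candidates lacking the full-length band first, keeping the others because they may carry small indels.
6. Streak promising clones while sequencing is under way, then discard the failures. Confirm both alleles in the final subclone, using a longer amplicon or flanking SNPs to catch a hidden large deletion.
7. Check growth conditions. Around 20 to 22 °C, continuous light near 75 to 100 µmol photons per square metre per second and unstacked plates are good starting points. Protect light-sensitive mutants with shading.

Ten to twenty colonies should usually suffice if co-editing is near half, so try one or two transformations per target before adding more. If few colonies carry the target edit, change the guide or increase its share relative to APT. If colony number is still limiting, compare two, four and six days of recovery using APT alone. Longer recovery may also reduce mixed colonies, but produces siblings, so take independent lines from separate transformations.

Should subcloning remain the bottleneck, trial limiting dilution in liquid 2-FA directly after recovery, aiming for growth in fewer than a quarter of wells. Keep carrier DNA out throughout.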